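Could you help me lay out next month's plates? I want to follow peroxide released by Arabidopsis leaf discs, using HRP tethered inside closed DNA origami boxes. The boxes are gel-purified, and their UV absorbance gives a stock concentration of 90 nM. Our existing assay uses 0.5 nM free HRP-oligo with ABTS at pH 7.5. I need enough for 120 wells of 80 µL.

A mole of origami can have far more or far less activity than a mole of free HRP. Absorbance counts empty boxes too, and enclosure may alter turnover, so simply diluting to 0.5 nM is unreliable.

Highly loaded closed cages can turn over ABTS nearly ten times faster at your pH. Yet open tubes at pH 5, with four tethers and unknown occupancy, can deliver about a fifth of the free rate with oPD and less with TMB. This disagreement is unexplained, so test your boxes first.

1. Assay independent loadings from 0.05 to 20 nM in your leaf medium with ABTS and fixed peroxide.
2. Alongside, run 0.5 nM conjugate mixed with empty, tetherless boxes.
3. Load and purify tetherless boxes too, so that residual free enzyme cannot pass for enhancement.
4. Using blank-subtracted initial rates, find r, the rate per nM of boxes divided by the rate per nM of conjugate.
5. Work at 0.5/r nM and confirm the final colour. Your plates need 4.8/r pmol before repeats and purification losses.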